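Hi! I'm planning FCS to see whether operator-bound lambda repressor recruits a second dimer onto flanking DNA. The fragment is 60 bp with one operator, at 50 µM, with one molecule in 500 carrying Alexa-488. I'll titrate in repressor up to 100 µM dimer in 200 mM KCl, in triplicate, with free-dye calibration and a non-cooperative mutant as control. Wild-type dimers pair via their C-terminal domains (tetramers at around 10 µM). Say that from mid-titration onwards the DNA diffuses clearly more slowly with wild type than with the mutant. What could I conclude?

Let's suppose we announce recruitment and are wrong. What else would slow DNA only with wild type? The same C-terminal contacts can join two dimers that each hold their own operator, and the mutant loses that bridging too.

We might dismiss bridging because two labelled fragments rarely meet. But a labelled fragment's partner is unlabelled 499 times in 500, so the complex moves slowly with no increase in brightness.

Now we put in the concentrations. At mid-titration, 50 µM dimer meets 50 µM operator, so nearly every dimer occupies an operator and few are spare. Those bound dimers are at five times the concentration where tetramers form, so we expect substantial bridging. Excess protein later could favour one fragment carrying a tetramer, but that is roughly 145 kDa against 185 kDa for the bridge, too similar to assign by diffusion. Nor need its second dimer touch DNA.

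We could conclude that cooperative contacts build larger complexes, most likely bridged fragments at mid-titration, but we haven't shown recruitment onto flanking DNA. We should repeat with nanomolar DNA and repressor well below 10 µM, where bridging is disfavoured, and compare a fragment with its flanks trimmed off. Footprinting would test directly whether the flank is occupied.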